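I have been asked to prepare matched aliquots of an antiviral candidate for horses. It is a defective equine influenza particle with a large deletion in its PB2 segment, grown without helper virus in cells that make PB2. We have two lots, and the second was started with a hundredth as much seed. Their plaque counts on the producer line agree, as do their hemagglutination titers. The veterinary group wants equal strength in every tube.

Those counts cannot tell me strength. The cells provide PB2, so particles lacking the shortened segment should still grow, plaque and agglutinate, although they cannot interfere. Sparse seeding probably lets them multiply, because co-infection rarely restores the segment. My second lot could therefore be over tenfold weaker. I will run RT-qPCR across the deletion junction and divide those copies by the mean for segments 5 and 8. Then I will match the lots by how well they suppress a low-multiplicity challenge, about 0.01, in cells without PB2, counting plaques on that same line.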